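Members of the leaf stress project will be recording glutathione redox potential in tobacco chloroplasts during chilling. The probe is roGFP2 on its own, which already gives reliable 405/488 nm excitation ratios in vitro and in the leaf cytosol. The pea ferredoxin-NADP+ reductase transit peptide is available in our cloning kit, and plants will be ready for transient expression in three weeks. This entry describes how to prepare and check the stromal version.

The usual approach is to attach a transit peptide to the existing probe. That can fail for fusions whose domains are joined by a long flexible linker, which may prevent accumulation in the organelle. This probe is a single domain with no such linker, so the usual approach is right.

1. Fuse the transit peptide in frame to the amino terminus of roGFP2, where the import machinery can recognize it. One design is enough, because there is no linker length to compare.

2. Express it alongside the cytosolic probe, which shows whether expression worked in that batch of plants.

3. Image it against chlorophyll fluorescence. Every new targeted construct needs this check, since cytosolic signal would contaminate the stromal ratio.

4. Measure leaves without the probe at the same settings, so that you can subtract their autofluorescence.

5. Record chilled and untreated leaves on the same schedule, to separate the cold response from drift.

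6. Fully reduce and oxidize the probe within the chloroplasts, because calibration should come from the compartment being measured.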